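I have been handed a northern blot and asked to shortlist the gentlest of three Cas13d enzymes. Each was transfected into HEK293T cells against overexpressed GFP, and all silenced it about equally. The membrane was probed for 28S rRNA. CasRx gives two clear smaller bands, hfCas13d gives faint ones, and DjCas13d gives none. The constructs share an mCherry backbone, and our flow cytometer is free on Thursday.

A northern still only tells me about rRNA. DjCas13d can spare that while upsetting hundreds of genes, so this blot could invert my shortlist. All three stay in.

I will run triplicate GFP-guide and non-targeting transfections and measure mCherry at 48 hours, without gating on red, which would hide depleted cells. After subtracting autofluorescence, I will divide each enzyme's targeting mean by its own control mean. At matched knockdown, the ratio closest to one wins. Evidence for this readout is slim, so a close finish goes to RNA-seq.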